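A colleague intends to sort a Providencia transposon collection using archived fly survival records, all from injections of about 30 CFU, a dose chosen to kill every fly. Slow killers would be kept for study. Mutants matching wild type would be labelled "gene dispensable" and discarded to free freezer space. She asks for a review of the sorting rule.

These records cannot justify discarding anything. In injected male fruit flies, a Providencia alcalifaciens mutant is known to match wild type at about 30 CFU yet kill more slowly and less often than wild type at about 10. Finding slow killers elsewhere in the archive therefore does not validate the negatives.

Label the overlapping mutants "no difference detected at 30 CFU". Keep them frozen until each has been compared with wild type at a dose that spares a few wild-type-infected flies, with inocula plated to confirm equal viable counts.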